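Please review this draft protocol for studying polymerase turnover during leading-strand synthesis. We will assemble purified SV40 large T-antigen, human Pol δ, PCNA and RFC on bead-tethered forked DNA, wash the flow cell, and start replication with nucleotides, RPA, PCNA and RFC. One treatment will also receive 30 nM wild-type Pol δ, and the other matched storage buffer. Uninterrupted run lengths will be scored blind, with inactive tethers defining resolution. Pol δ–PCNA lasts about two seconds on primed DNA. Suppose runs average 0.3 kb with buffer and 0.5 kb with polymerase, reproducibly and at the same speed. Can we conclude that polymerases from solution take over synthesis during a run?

The buffer arm sets the baseline. T-antigen forks move slowly, on the order of a few to perhaps twenty nucleotides per second, so a 0.3 kb run lasts from about fifteen seconds to over a minute. That spans many two-second Pol δ–PCNA lifetimes. Provided the wash removed free enzyme, the original polymerase must either be much more stable at the fork than on primed DNA, or remain tethered nearby and repeatedly re-engage. The two-second figure therefore cannot show that a long run requires a new polymerase.

Adding Pol δ lengthens runs by about two thirds. Matched storage buffer, blind scoring and reproducibility dispose of solvent effects, observer bias and chance. Equal speed means that synthesis lasts longer, and without primase there is no conventional lagging-strand synthesis to confuse the signal. Free polymerase thus does prolong the apparent runs.

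Takeover would explain this. With an assumed association rate of 10⁷ to 10⁸ per molar per second, 30 nM enzyme would arrive within about 0.3 to 3 seconds. So little DNA would have been made during such a gap that bead tracking could easily miss it, merging the work of successive polymerases into one run. Inactive tethers define that detection limit but cannot identify the enzyme on either side of a gap.

However, the buffer arm already suggests that contacts at the fork govern polymerase retention. Added Pol δ could bind T-antigen or PCNA and stabilize the resident complex, or replenish a lost accessory subunit, without ever extending the primer. That would also give longer runs at the same speed. Takeover may be the simpler explanation, but identical wild-type enzymes make the two indistinguishable.

Concluding takeover from these data alone risks mistaking stabilization for replacement. The protocol should add an arm in which forks assembled with wild-type enzyme receive an active but measurably slower Pol δ variant, slow enough to limit fork speed. Switches to the variant's characteristic rate within runs would support the conclusion that run length alone cannot.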